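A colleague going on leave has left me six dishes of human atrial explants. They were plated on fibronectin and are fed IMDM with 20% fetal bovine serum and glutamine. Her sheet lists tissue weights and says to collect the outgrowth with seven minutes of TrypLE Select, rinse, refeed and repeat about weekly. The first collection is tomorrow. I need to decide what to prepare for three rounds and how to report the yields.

My one question about reusing these dishes is whether new outgrowth will be able to attach after the enzyme. In serum-free culture, a brief TrypLE harvest can leave a poor surface, probably because it takes off the fibronectin and nothing replaces it. Later yields may then fall sharply even though cells are still emerging. Under those conditions I would reapply fibronectin at 10 µg/mL after each collection.

These dishes, however, get 20% serum. Every feed brings attachment proteins, including vitronectin and fibronectin, so the shortage behind that failure does not arise. I see no reason to add a coating step, and I will follow her sheet.

I need calcium- and magnesium-free saline, 1× TrypLE Select and warm complete medium. Tomorrow I will wash, lift the outgrowth at 37°C, dilute and collect it, rinse carefully around the fragments, and refeed. I will make the usual checks on growth and collect again near confluence. For each round, I will report viable cells divided by the starting milligrams of tissue.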